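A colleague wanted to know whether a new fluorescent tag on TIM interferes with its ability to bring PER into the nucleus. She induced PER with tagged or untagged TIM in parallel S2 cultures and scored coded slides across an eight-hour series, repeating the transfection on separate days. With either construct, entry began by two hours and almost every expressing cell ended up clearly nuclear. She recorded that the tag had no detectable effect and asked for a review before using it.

Matching curves would be unconvincing if both were sluggish and stalled with many cells cytoplasmic. That pattern can arise in S2 sublines low in importin α1, where restricted transport hides differences between constructs. Here the untagged control entered promptly and almost completely, so no such bottleneck is flattening the comparison, and adding an importin plasmid is unnecessary.

Her parallel cultures, blind scoring and independent repeats support the conclusion as written. She can go ahead with the tagged TIM for localization work in these cells.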